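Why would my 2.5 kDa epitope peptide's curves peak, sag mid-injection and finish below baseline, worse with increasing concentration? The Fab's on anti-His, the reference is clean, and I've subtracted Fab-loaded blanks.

Most likely peptide binding is releasing Fab from the anti-His surface, though the mechanism is uncertain. Binding gives the initial rise, then Fab loss takes over. The Fab is twenty times heavier, so losing just 5% cancels even a saturating peptide signal, and buffer blanks cannot correct for loss that only happens with peptide present.

A global 1:1 fit will be biased, even with a drift term, so fit the phases separately:

1. Cut each association before the downturn and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against concentration gives ka.
2. Fit dissociation to R = A × exp(−kd × t) + offset, allowing a negative offset for lost Fab. KD is kd/ka.
3. If the rates are too fast, fit the plateaus before the sag for a steady-state KD.

Some bias may remain, so check that kobs is linear, kd doesn't rise with concentration, and the estimates survive shifting the windows and dropping the top concentration. Report your exclusions.

Also inject your top concentration over an unrelated His-tagged protein captured at a similar level, since your reference has no Fab to lose. If that drops too, the sample is disrupting capture. Check the peptide for a competing His tag or histidine-rich stretch, and use an untagged version if possible. Residual TFA can lower the pH, so measure your top sample and neutralise or buffer exchange if needed. A signal that recovers to baseline as peptide dissociates would instead suggest a reversible change in the Fab or dextran layer.

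If the estimates move or residuals curve, bypass the tag, using anti-Fab capture or amine coupling about 500 to 1,000 RU of Fab for a theoretical Rmax of 25 to 50 RU.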